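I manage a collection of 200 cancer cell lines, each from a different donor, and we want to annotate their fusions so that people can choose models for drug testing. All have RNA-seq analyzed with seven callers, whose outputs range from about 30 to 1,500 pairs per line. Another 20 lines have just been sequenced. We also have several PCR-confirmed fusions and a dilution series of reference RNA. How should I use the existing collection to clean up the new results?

Keep the identity of every supporting caller, in both old and new lines, and require agreement before you calculate any frequency. If every report counts, your noisiest program can make a real driver appear throughout the collection, and you will discard it as background. Frequency alone would also leave rare false calls in place.

1. Harmonize gene symbols and match pairs regardless of order, saving each caller's orientation, breakpoints and read counts.

2. Begin by requiring three of the seven callers in the same sample, and tune this against your confirmed fusions. Do not demand all seven, since any caller can miss real events.

3. For each pair, divide the number of existing lines meeting that requirement by 200. Calculate a separate frequency for each caller too.

4. Remove pairs whose agreement-based frequency exceeds 10%. Raise that limit if it is not well above your commonest driver, as may happen if one cancer type dominates. When just one caller reports a pair often, discount its vote and review the rest. Look at which callers lie behind every high frequency, because noisy programs can share mistakes.

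5. Drop likely read-throughs joining same-strand genes less than 200 kb apart, and require four supporting reads from at least one caller.

6. Exempt known pathogenic pairs from these filters when two callers agree. Put their single-caller detections on a review list, even those with one read.

7. Review intergenic breaks and internal tandem duplications separately, because too few callers may detect them for voting to work.

The support for voting and exemptions is limited, and the frequency rules are inferred, so validate the whole procedure locally. Run your dilutions and confirmed lines, leaving each line out of the table when testing it. Then repeat without the exemptions and note which step loses each true fusion. That tells you what would happen to a driver nobody has listed yet.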